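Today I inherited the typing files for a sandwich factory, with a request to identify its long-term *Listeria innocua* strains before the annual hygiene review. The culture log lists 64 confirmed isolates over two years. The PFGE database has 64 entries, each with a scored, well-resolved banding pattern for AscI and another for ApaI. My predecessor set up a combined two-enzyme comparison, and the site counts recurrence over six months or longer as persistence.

Before reusing that setup, I want to be sure it sees the whole collection. A combined comparison can mislead with *L. innocua* when certain clones yield no ApaI fingerprint and are dropped wholesale, taking their history in the factory with them. That would show up as logged isolates missing from the database, or as entries with only AscI bands.

Neither applies. The log and database both total 64, and every entry has two readable patterns. There are no digests to repeat and no excluded isolates to recover, so I will use the comparison as it stands and benefit from the second enzyme's discrimination.

Isolates indistinguishable with both enzymes will share a pulsotype. For each pulsotype I will list the sampling sites and the earliest and latest dates, then call it persistent if those dates are at least six months apart. The review will get that table, with the usual note that a strain repeatedly arriving on ingredients can look like one living in the building.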